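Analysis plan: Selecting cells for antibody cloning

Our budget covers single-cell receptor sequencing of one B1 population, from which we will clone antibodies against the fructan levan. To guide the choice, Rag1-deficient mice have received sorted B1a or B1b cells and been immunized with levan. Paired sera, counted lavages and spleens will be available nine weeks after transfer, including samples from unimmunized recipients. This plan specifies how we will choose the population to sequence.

Selection will depend on recovered subset numbers. Animals given B1a cells may carry both subsets by harvest, so ranking the arms by titer, even per total B cell, could direct sequencing toward the wrong population. Because the supporting evidence is sparse and laboratories report differing outcomes, we will first check for mixing.

We will define B1 cells without CD5 and then subdivide them by CD5. Each animal's two counts will equal its live lavage total multiplied by the respective fractions of live cells. If phenotypes are retained, comparing arms will suffice.

Otherwise, we will relate anti-levan IgM to each count by Spearman correlation, both overall and within arms. If sample size permits and the counts are not strongly correlated, we will fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c.

We will select a phenotype if it tracks titers in both arms and outperforms total B1 number. Splenic antibody-secreting cell counts and unimmunized recipients will help us assess migration and activation-related CD5 loss. If the result is ambiguous, we will sequence undivided B1 cells.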